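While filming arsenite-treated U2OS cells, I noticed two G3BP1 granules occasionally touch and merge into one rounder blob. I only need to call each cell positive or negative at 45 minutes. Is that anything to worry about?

No, that is normal stress granule behaviour. G3BP1 granules are liquid-like condensates, so two that touch often fuse and relax into a rounder shape. In arsenite-treated U2OS cells, many small granules typically appear first and then coalesce into fewer, larger ones.

Fusion changes the number and size of granules, but it should have very little effect on a positive or negative call. At a standard dose such as 0.5 mM, most cells still have several obvious granules at 45 minutes.

Choose a rule, such as at least three distinct cytoplasmic G3BP1 puncta, apply it to every condition including the untreated control, and score as planned. If you are scoring from the movies, a glance at the neighbouring frames usually settles a borderline cell.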